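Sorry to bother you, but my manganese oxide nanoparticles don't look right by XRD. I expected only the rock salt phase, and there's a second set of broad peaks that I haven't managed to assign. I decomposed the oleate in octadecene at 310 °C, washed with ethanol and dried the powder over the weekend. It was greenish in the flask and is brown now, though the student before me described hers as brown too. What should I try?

The second phase is most likely Mn3O4 (hausmannite). Green suggests that you made MnO, which then oxidized during washing and the weekend in air. A thin shell would explain the broad peaks, and your predecessor's brown powder probably had one too.

With Cu Kα radiation, look for peaks near 18.0, 28.9, 32.3, 36.1 and 59.8° in 2θ. If they don't match, and you have a low-angle series or a hump near 20°, suspect leftover oleate. Two more washes with hexane and ethanol should reduce that.

Next time, degas at 110 °C under vacuum for an hour, then react and cool fully under nitrogen. Wash quickly with degassed solvents and store the particles as a dispersion under inert gas. Scan a drop-cast film immediately, ideally in an airtight holder, and again after a few days in air. If the extra peaks grow, oxidation is confirmed. If they're strong from the start, check for leaks and dry the precursor more thoroughly.

Should oxidation persist, grow larger particles with a longer hold, so that the shell matters less. Heating the present powder in dilute hydrogen can restore MnO, but at the cost of ligands and dispersibility.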